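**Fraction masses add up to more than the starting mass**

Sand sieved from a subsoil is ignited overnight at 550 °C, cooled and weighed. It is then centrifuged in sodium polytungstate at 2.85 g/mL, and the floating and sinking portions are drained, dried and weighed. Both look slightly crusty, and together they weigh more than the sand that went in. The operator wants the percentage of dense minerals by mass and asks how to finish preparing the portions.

**Cause:** Polytungstate has dried onto the grains.

**Check before rinsing:** Rinsing causes trouble when a heavy fraction still holds organic matter and is destined for a carbon or nitrogen budget. The liquid loads the soil with sodium, and successive rinses then release organic matter that is poured away. Three rinses can cost around a tenth of the soil's carbon, so such fractions are dried unwashed and weighed with their salt. This sand, however, was ignited at 550 °C before it was weighed. Its organic matter has already burned off, leaving none for the water to remove. Rinse it as usual.

**Remedy:**

1. Resuspend each portion in deionised water and collect it on a weighed filter that retains all the grains.
2. Rinse until the conductivity of the filtrate is close to that of the water.
3. Dry to constant mass, cool in a desiccator and weigh.
4. Calculate dense minerals (%) = 100 × rinsed sinking mass / starting ignited mass.

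The two portions should now add up to nearly the starting mass. If an excess remains, rinse and dry them again.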